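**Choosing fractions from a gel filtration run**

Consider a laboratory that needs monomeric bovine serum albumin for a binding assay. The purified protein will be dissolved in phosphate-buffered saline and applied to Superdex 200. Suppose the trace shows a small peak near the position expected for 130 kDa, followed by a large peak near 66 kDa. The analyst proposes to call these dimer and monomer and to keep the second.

Assigning subunit numbers from elution order can fail when the particle includes other material that helps set its size. In cMSP1D1 nanodiscs containing DMPC and DMPG, for example, two copies of human VDAC1 elute from Superdex 200 later than one, and at nearly the volume of mostly one-copy cMSP1D1ΔH5 discs. Peaks of that kind are collected individually and their copies counted.

The albumin, however, is a soluble globular protein in plain buffer. It has no bilayer or scaffold whose amount or shape could offset a second subunit. Joining two albumin molecules gives a particle with a greater hydrodynamic radius, which enters less of the pore volume and elutes sooner. The analyst's assignment is correct, and no imaging is needed to support it.

The standard procedure applies. Equilibrate the column in the assay buffer, load a small sample volume to preserve resolution, and collect fractions across both peaks. Leave out the earlier dimer peak and the overlap, then pool the center of the later peak as the monomer.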